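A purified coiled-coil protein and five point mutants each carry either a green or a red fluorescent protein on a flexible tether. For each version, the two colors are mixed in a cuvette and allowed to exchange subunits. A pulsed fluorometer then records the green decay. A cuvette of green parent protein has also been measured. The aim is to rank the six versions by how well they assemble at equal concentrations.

Let the green tag on version v leave its excited state at rate a(v) when no acceptor is present. Its lifetime is τD(v) = 1/a(v). A nearby acceptor adds a transfer rate k, giving τDA(v) = 1/[a(v) + k]. The share of excitations transferred is therefore

E(v) = k/[a(v) + k] = 1 − τDA(v)/τD(v).

For mixed populations, use amplitude-weighted lifetimes. The equality requires the same a(v) in both measurements. Substituting the parent's baseline gives

E(apparent) = 1 − [1 − E(v)] × τD(v)/τD(parent).

Thus a baseline about a tenth longer erases an efficiency of about a tenth, and a shorter baseline creates apparent transfer. Shifts of this order can accompany mutations remote from the tag in otherwise functional proteins. Their frequency is unknown, and using a cuvette does nothing to remove the ratio from the equation.

Accordingly, measure twelve samples together: every version with and without its red partner, matching buffer, temperature and settings. Rank transfer using each version's own τD, and confirm the implied differences in assembly independently.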